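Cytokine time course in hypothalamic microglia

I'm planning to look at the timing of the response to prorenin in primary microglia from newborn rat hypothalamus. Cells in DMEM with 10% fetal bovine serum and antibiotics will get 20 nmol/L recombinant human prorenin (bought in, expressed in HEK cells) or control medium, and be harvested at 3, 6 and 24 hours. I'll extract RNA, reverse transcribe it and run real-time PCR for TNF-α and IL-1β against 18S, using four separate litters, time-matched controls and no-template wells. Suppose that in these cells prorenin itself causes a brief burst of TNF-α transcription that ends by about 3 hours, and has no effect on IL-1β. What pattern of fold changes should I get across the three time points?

Real-time PCR measures the transcript present at harvest, which reflects both synthesis and decay. TNF-α mRNA carries AU-rich elements and is short-lived, with a half-life of very roughly 30 to 60 minutes. If transcription stops at about 3 hours, your first harvest should catch the accumulated message, perhaps already past its peak. By 6 hours, some three to six half-lives will have removed most of the excess, and by 24 hours none should remain.

Microglia are very sensitive to endotoxin, so it is natural to wonder whether the protein could bring in enough to add a response of its own, including IL-1β. However, this prorenin is made in HEK cells, which removes the main source, a bacterial expression host. Your dose is also only about 1 μg/mL. At an illustrative 0.01–0.1 endotoxin units per μg for a clean mammalian preparation, that is roughly 1–10 pg/mL of lipopolysaccharide, which is unlikely to alter the pattern. It would take an appreciably contaminated lot, and nothing here suggests one.

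Relative to time-matched controls and normalised to 18S, TNF-α should therefore be clearly highest at 3 hours, plausibly a few-fold up, although the size cannot be fixed from the information given and will vary among litters. It should be near baseline or only slightly raised at 6 hours, and about 1-fold at 24 hours. IL-1β should stay at about 1-fold at all three times.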